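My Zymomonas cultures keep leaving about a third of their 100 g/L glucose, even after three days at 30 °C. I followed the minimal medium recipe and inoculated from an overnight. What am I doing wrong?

My best bet is that the medium is acidifying or running short of a nutrient, since Zymomonas normally finishes 100 g/L glucose in a day or two in rich medium. Measure the spent culture's pH first.

1. If it is below about 4, suspect weak buffering, because ammonium uptake releases acid. Start at pH 6 with 50 to 100 mM MES, or control at 5.5 with KOH.

2. If the pH is fine but growth is poor, suspect pantothenate, which most strains require and autoclaving can damage. Add 5 mg/L filter sterilized calcium pantothenate, and check that you have about 1 g/L ammonium sulfate and 0.5 g/L magnesium sulfate.

3. If you shake the flasks in air, acetaldehyde may be inhibiting the cells. Use mostly full, static bottles with an airlock, never tightly sealed.

To distinguish these, split a stalled culture into an untreated control, one adjusted to pH 6, one given pantothenate and ammonium, and one given both treatments. Measure glucose the next day. If none restarts, test the same changes in fresh static cultures, using a 10% inoculum that is still growing.

If you don't need a defined medium, 5 to 10 g/L yeast extract is the easiest fallback. Otherwise, drop to 50 g/L glucose and work upward.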